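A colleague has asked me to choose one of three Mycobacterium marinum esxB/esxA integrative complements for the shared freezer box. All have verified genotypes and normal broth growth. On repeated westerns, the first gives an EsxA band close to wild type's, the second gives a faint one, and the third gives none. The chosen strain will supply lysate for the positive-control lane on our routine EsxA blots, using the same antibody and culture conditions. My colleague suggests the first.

The first clone is the right choice. Ranking complements by band strength causes trouble when the aim is intracellular growth, because bacteria may grow normally on less EsxA than a blot can detect. This strain's job is to provide a visible band. The measurement I have is the very property I need, under the conditions in which it will be used, so I can take the ranking at face value.

I will grow the first clone under our standard conditions, prepare a batch of lysate, and measure its total protein. I will run our usual loading amount beside wild type and the deletion mutant, checking that the band is at the expected position, is clear at our normal exposure, and is absent from the mutant. Then I will freeze single-use aliquots labelled with the clone, date, and loading volume.

The faint clone would make an unreliable positive control, and the blank one could not show that a blot had worked. Neither goes in the shared box, and this decision needs no infection assay.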